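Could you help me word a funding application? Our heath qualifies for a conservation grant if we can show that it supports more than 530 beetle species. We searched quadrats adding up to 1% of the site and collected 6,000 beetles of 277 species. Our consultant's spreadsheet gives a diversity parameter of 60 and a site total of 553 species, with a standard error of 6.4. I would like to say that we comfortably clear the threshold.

Your 6.4 equals √(0.69 × 60), which suggests Fisher's count variance at its ceiling of α ln 2. That formula takes no account of your having searched only 1%. Confirm this with the consultant, then recompute from the catch.

With α = 60, s = 277 observed, U = 276 unseen, x = 6,000/(6,000 + α) and X ≈ 1 for the whole site,

Var ≈ U + (U/α − X + x)² × α/(s/α − x) ≈ 625.

The standard error is 25, about four times larger. Even granting logseries abundances, the 95% interval is roughly 504 to 602, so you cannot yet claim to exceed 530.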